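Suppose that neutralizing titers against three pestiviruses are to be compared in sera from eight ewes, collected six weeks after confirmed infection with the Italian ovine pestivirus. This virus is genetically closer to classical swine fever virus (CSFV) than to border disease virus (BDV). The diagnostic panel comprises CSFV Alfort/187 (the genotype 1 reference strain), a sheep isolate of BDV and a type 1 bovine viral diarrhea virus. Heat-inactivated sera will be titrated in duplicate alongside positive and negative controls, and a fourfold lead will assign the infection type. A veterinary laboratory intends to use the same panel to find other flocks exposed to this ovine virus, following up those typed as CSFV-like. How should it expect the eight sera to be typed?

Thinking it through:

Six weeks is normally long enough for ewes to develop neutralizing antibodies, so early sampling is unlikely to prevent typing. Heat inactivation removes complement while sparing IgG, and the controls should expose a failed assay. Neither timing nor handling should favor one panel virus.

The antibodies, however, were raised against a virus absent from the panel. Those specific to it go unmeasured, leaving three titers that all represent cross-reactions. Genetic closeness suggests that CSFV should lead, but neutralization depends mainly on a few surface sites on the variable E2 glycoprotein, whereas overall relatedness mostly reflects other parts of the genome. Those sites also differ among CSFV genotypes, and one serum's titers against different CSFV strains can vary fourfold or more. Strong recognition of some CSFV strains would therefore not guarantee strong recognition of Alfort/187, and the BDV isolate may share enough sites to compete.

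The fourfold rule then discards smaller differences. For illustration, a serum with a titer of 640 against a well-matched CSFV strain and 80 against BDV would have an eightfold lead. If Alfort/187 were neutralized four times less well, the titer would be 160 and the serum would be unassigned. Duplicates reduce titration noise but cannot correct that strain effect.

In the field, only CSFV-like results would be followed up. Exposed flocks giving ties or a BDV lead would drop out, looking like ordinary ruminant pestivirus infections, and nothing would alert the laboratory to the loss.

The laboratory should expect pestivirus-positive sera that do not type consistently as CSFV-like, with many indeterminate and possibly some BDV-like. The exact split is uncertain, but the risk of missing exposed flocks is substantial. It should add the Italian ovine virus itself to the panel and confirm with these eight sera that it gives a fourfold lead before using that result to select flocks.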